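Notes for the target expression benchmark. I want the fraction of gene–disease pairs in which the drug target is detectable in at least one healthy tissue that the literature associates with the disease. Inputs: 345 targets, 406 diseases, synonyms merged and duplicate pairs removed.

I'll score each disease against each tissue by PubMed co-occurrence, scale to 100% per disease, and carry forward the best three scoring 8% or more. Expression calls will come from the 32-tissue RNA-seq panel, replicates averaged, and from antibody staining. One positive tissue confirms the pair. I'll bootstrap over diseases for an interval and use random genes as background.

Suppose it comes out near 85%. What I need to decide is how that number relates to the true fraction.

Let's write down what we're estimating: the fraction of pairs whose target is detectable in at least one healthy, literature-associated tissue. Then we can ask which steps could flip a pair's call.

The three-tissue cap removes weak associations, but it could also discard a relevant fourth tissue. For that to matter, the fourth must score at least 8% and express a target that both methods missed in all of the top three. Most diseases concentrate their literature on one or two organs, and most genes are detectable in many tissues, so that combination should be uncommon. Only 15% of pairs are available to rescue, and rescuing even one in five would move us just three points. We can confirm this cheaply by lifting the cap.

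Next we have the expression calls. Bulk RNA extraction dilutes rare cell types, and the panel omits some specialised sites, so we lose a few real positives. Staining recovers some rare-cell expression, but antibody cross-reactivity can add false positives, which our either-method rule accepts. Those only matter when the pair is otherwise negative. A ten-point inflation would require about one in eight confirmed pairs to rest entirely on false calls, which seems unlikely given how much RNA-seq alone detects. The RNA-only figure will show our exposure.

Finally, accepting one positive tissue is an easy test to pass. Roughly half or more of protein-coding genes are detectable in a typical tissue, so random genes will score high too. That leaves our fraction valid, although any claim that targets favour disease tissues must rest on the margin over the planned background.

We should therefore read 85% as about equal to the true fraction as defined, with systematic error of roughly a few points and the cap contributing only a slight undercount. We can report it with the bootstrap interval and the random-gene rate beside it.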